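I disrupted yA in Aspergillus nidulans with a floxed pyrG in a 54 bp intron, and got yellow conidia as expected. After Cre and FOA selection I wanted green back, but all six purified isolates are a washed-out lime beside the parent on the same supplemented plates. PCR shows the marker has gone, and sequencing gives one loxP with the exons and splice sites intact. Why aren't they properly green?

My best bet is that the leftover loxP is impairing splicing. It adds at least 34 bp to a 54 bp intron and can fold into a hairpin, so even with intact splice sites it may obstruct the branch point or upset its spacing. Less correct mRNA means less laccase, leaving conidia between yellow and green. Six matching isolates fit a shared cause like this, but not every short intron is sensitive, so check yours.

Run RT-PCR across the intron on DNase-treated RNA from conidiating cultures, since yA is developmentally expressed. Include the parent and a no-RT control. Look for a larger, unspliced product, and sequence the bands to catch cryptic splicing. Add qPCR across the exon junction, because faulty transcripts may be degraded.

If splicing and transcript levels are normal, consider a mutation introduced elsewhere in the original transformant, which all six would inherit. Sequence the whole gene and the promoter covered by your targeting arms. If that is clean, outcross and see whether lime segregates with loxP.

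For full green, replace the scar with wild-type sequence. Your isolates are pyrG mutants again, so you can cotransform a wild-type yA fragment with a pyrG plasmid and screen for green, ideally with Cas9 cutting the scar. If you need a reversible allele, rebuild in the parent with the cassette about 7 bp upstream of the start codon, deleting nothing and orienting loxP so it adds no ATG. The cassette then separates promoter from coding sequence, while the scar alone can be nearly harmless. A longer intron may also work, with loxP well clear of the donor and branch point. Results vary at either site, so test a loxP-only version first.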